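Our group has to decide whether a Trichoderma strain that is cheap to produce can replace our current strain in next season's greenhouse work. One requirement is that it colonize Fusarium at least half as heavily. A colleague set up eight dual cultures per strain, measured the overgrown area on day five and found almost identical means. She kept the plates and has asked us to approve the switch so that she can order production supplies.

Approval should wait, because area cannot show that the requirement is met. Either strain could be forming a denser mat or spreading under the Fusarium at the agar surface. We could therefore buy supplies for a much weaker colonizer that looks just as good from above.

She should remove the complete Fusarium colony from each plate, keeping the Trichoderma above and below it and leaving any beyond its edge. She should weigh, freeze and homogenize it, then extract a weighed subsample. Absolute qPCR with known standards and Trichoderma-specific primers will give copies per reaction, provided that efficiency and inhibition checks pass. The target must have the same copy number in both strains.

To obtain colony totals, she multiplies by dilution factor × (elution volume/template volume) × (harvest mass/subsample mass). If d is the candidate's mean log10 total minus the current strain's, their ratio is 10^d. Its confidence interval, calculated across plates, should lie above 0.5. Even then, disease control must be tested on plants, because more DNA does not establish protection.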